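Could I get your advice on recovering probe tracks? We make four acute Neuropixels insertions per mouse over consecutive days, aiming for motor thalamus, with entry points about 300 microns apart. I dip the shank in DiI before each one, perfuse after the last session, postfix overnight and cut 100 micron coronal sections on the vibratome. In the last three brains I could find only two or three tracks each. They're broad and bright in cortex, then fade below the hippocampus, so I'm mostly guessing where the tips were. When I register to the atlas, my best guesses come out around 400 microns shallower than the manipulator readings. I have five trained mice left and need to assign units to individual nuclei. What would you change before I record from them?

I'd switch to fixable CM-DiI and set depth from electrophysiological landmarks. Most likely your dye wipes off in cortex, so the visible track ends short of the tip. Tissue shrinkage, dimpling and zeroing errors can add to the 400 microns, and the missing tracks may be merging with their neighbors.

1. Coat the clean, dry shank five to ten times with CM-DiI at about 1 mg/ml in isopropanol, drying between coats and concentrating on the lower part. Insert at 2 to 5 microns per second to limit compression.

2. Alternate CM-DiI with DiD, putting same-color tracks about 600 microns apart if the entries lie in a row. Clean the probe between dyes and photograph each entry against the vessels.

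3. Zero at the pia and check where the surface falls on the channels. On a 1.0 probe, the first sites sit about 200 microns above the tip.

4. Mount every section in order in aqueous medium, avoid detergent, and image promptly. Take a second, long exposure that saturates cortex to reveal faint deep segments.

5. Fit a line through each registered track, then align the channels in the IBL alignment GUI. Use the quiet white matter, CA1 ripples and the onset of thalamic spiking as anchors, recording a few minutes from the upper bank if needed.

Before using a trained mouse, reimage your old sections at long exposure. If the tracks extend, faint labeling was the problem. Then compare landmark depths in the recordings and histology: a constant offset suggests zeroing or dimpling, while an error growing with depth suggests scaling. This may also rescue those three datasets.

Next, rehearse all four insertions in one untrained mouse. If you still can't separate them, drop to two or three per animal, each with its own color (DiO makes a third). Even good alignment leaves roughly 100 microns of uncertainty, so check that your conclusions hold without units that close to a nuclear border.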